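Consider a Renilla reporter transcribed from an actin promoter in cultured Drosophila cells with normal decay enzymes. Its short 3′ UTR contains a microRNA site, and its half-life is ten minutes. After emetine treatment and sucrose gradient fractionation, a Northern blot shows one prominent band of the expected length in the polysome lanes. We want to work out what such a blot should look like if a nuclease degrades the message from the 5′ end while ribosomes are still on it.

Start with how each species arises. Intact molecules, F, are made at rate s and enter decay with rate constant k, so at steady state F = s/k. If a detectable fragment survives for an average time τ, the fragment pool is kFτ. The ratio of fragments to intact RNA is therefore kτ. When fragments are short-lived, the blot shows essentially one band, even if all decay happens on ribosomes. Raising expression cannot improve the ratio, because s cancels.

Now set s to zero. Intact RNA falls as 2^(−t/half-life), while the fragments present derive from the larger intact pool of a little earlier. Their share consequently rises. Waiting has a cost, however: one half-life leaves half the intact RNA, whereas four leave about 6%. This suggests stopping transcription for about one half-life and then trapping the ribosomes.

1. Add actinomycin D to 5 µg/mL and wait ten minutes.
2. Without washing, add emetine to 100 µg/mL to prevent runoff, and wait another ten.
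3. Harvest, lyse in hypotonic buffer containing 0.2% Triton X-100, and separate the cleared extract on 15–40% sucrose.
4. Hybridize separately with 5′ and 3′ coding-region probes. A nuclease trailing ribosomes leaves shortened polysomal species recognized only by the latter.
5. Compare a five-minute interval and emetine alone, selecting the highest fragment share that still gives usable signal.

The argument assumes undisturbed translation, so verify that actinomycin D leaves the polysome trace unchanged. Replacing emetine with harringtonine at 2 µg/mL for five minutes should move translated RNA into lighter fractions. Mutating the microRNA site should remove most fragments.

Experimental support is qualitative and narrow, which makes step 5 necessary. Long UTRs make fragments harder to resolve, and stable messages are untested and would need shutoffs that could disturb translation. Finally, because we deliberately left steady state, fragment abundance gives neither normal levels nor decay rates.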